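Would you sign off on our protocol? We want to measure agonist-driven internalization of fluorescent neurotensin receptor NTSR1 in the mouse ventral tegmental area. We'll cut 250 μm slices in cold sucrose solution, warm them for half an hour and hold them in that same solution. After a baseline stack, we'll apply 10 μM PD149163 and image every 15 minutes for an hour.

What gives me pause is the long interval in which living tissue could deliver your treatment for you. Once that has happened, even a powerful input adds little. Plant biologists can miss a DNA element's dependence on methylation this way, probably because the leaf methylates it without help from their enzyme.

In your slices, cutting probably liberates neurotensin. Receptors can leave the surface before the baseline stack, so you would count their puncta as background and underestimate the drug's effect. How much is lost hasn't been measured.

Make one change before running it: recover and hold the slices in 1 μM SR48692, a reversible antagonist. Move each into drug-free artificial cerebrospinal fluid at 31–34 °C only when you're ready to image. Don't let carryover put you off, because your 10 μM dose still produces a clear response. Include untreated slices and slices left in antagonist, whose counts should stay flat or dip slightly.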